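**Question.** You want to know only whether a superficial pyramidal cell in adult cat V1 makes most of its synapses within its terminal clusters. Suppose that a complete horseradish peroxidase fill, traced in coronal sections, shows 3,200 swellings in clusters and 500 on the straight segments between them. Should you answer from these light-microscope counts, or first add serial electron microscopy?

**Model answer.** Counting by appearance can let in false objects, as when dust and air pockets register as radioactive particles in a gas detector. That happens on this axon too. Only about 55% of linking swellings form synapses, the rest holding mitochondria but lacking vesicles, whereas virtually all cluster swellings do.

To overturn the conclusion, however, the false objects would have to be inflating the larger count. Here they inflate the smaller. Clusters hold about 86% of the swellings, and discounting any linking swellings can only raise that share. Electron microscopy would not change the decision, so answer from the counts: most synapses are in the clusters.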